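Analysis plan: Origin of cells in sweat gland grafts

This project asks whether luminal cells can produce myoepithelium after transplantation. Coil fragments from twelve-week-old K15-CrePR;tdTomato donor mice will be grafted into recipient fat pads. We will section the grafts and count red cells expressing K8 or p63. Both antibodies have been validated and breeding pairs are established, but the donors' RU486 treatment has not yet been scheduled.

Only donors induced daily on postnatal days 5–9 and then left untreated until harvest will enter the primary analysis. Dosing near harvest, however briefly, is expected to mark existing myoepithelial cells, which would travel with the fragments and mimic luminal offspring. Grafting will require day 22 littermates to show clear luminal labeling above vehicle controls, with labeled myoepithelial cells divided by all labeled coil cells near zero. Because laboratories disagree on how selective early induction is, we will test it beside an adult-induced pilot. Conversion will be considered only beyond what initial mislabeling and leak could explain.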